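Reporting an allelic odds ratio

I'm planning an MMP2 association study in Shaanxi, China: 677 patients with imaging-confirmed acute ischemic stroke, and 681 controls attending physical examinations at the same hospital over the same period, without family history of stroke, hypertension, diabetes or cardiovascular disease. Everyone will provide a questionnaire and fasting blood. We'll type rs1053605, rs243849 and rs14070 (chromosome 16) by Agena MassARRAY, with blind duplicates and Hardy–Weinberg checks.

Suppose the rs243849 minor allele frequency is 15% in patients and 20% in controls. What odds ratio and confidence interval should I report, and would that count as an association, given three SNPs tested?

Each person contributes two alleles, giving 1,354 in patients and 1,362 in controls. Your frequencies correspond to about 203 minor and 1,151 major alleles in patients, and 272 and 1,090 in controls.

The odds ratio is (203 × 1,090)/(1,151 × 272), or 0.71. The standard error of its logarithm is √(1/203 + 1/1,151 + 1/272 + 1/1,090), or 0.102, so the 95% interval is exp(−0.347 ± 1.96 × 0.102). The test gives z of about 3.4 and P of about 0.0007, well below the Bonferroni threshold of 0.05/3 = 0.017. Your Hardy–Weinberg checks cover the assumption behind counting alleles independently.

Patients may well be older, more often male, or heavier smokers and drinkers than controls. To confound this comparison, though, those traits would also have to track with the allele. The genotype is fixed at conception, an autosomal allele should be equally common in both sexes, and there is no good reason to expect this MMP2 variant to appreciably affect those habits or survival to recruitment. Such imbalances are therefore not a plausible source of a five-point frequency gap.

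Report an allelic odds ratio of 0.71 (95% CI 0.58–0.86), with a corrected P of about 0.002. This counts as an association after testing three SNPs, with the minor allele associated with lower odds of ischemic stroke.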